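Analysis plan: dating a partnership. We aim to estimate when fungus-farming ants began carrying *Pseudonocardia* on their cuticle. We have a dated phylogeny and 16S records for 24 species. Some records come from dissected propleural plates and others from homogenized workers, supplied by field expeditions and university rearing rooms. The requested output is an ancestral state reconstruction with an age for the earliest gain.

Before reconstruction, we will recode every species by tissue and collection history. Consistently positive field cuticles will count as present, and adequately sampled negative ones as absent, whatever captive workers show. Species with only captive or homogenized samples will be unknown.

Reared ants can acquire *Pseudonocardia* that their wild counterparts lack, and strain retention in *Acromyrmex* cannot vouch for other genera. Homogenates, even from the field, may contain nearly identical gut bacteria. Such false presences on early branches could add tens of millions of years to our estimate.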